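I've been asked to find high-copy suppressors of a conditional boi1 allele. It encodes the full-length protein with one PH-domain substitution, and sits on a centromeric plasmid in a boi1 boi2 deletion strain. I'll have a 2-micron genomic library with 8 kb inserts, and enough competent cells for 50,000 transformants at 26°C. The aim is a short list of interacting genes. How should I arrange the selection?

Coverage is the obvious worry, but that many inserts of that size represent the yeast genome about thirty times over.

What I need to think about is that I will credit any growth under stress to something I added. That only works if the stress cannot itself bring relief. Living systems push back, and at a higher dose they may push back hard enough to do a suppressor's job unaided.

My stress is heat, and the relief may come from PI(4,5)P2, a lipid that rises at 37°C and could steady the mutant PH domain at the membrane. If I choose 37°C out of habit, I risk plates crowded with transformants whose inserts do nothing, with the real suppressors lost among them.

The mechanism is unsettled, but the behaviour is known: several full-length boi1 mutants cannot grow at 35°C and can at 37°C. I'll first spot this strain and its parent at 26°C, 33°C, 35°C and 37°C, and read them after two days. Provided it fails at 35°C, I'll select there, leaving the allele on its centromeric plasmid, since integration has not produced such mutants. Every batch gets an empty-vector plate, with high-copy CDC42 as a candidate positive control. I'll keep a thermometer on the shelf, because an incubator creeping upward could create false hits. If the empty-vector cells grow, I'll correct the temperature and repeat that batch before picking anything.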